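A malaria researcher would naturally assume that fixing a mosquito gut preserves its parasites for staining. Yet after paraformaldehyde, the antibody 32F71 can show nothing in a heavily infected gut, probably because fixation alters the folded site it recognises.

An immunologist might likewise trust a tight-binding antibody to find every copy of the receptor Siglec-1. But the receptor grips sugars on its own cell, and antibody 7-239 misses some copies until an enzyme removes them. In both cases, staining depends on the condition of a site as well as the quantity of target.

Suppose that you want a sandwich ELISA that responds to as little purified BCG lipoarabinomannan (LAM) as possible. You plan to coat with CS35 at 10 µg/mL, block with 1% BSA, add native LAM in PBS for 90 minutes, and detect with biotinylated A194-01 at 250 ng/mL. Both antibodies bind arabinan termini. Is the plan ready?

Here the vulnerable site is the terminus, and the likely counterpart of the fixative or bound sugar is succinate, which mycobacteria can attach within the epitope. If your BCG LAM is masked in this way, you could see needlessly weak responses at low concentrations, easily mistaken for poor antibodies. Unlike fixation, this modification cannot be left out of the protocol, so it has to be removed.

Deacylated M. tuberculosis LAM saturates this assay at about 8- to 10-fold lower concentration, probably because more termini are exposed, but the gain for BCG needs testing. Add these steps.

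1. Mix one portion with an equal volume of 0.5 N NaOH at 37 °C, comparing 30, 60 and 120 minutes.
2. Neutralise with equimolar acid and desalt. Process a native portion with premixed acid and base.
3. Match by carbohydrate and dilute twofold from 12.5 ng/mL, extending treated series four steps lower.
4. Compare by antibody capture only. Base also removes the anchor's fatty acids, which LAM probably needs to stick to bare plastic.
5. Keep the shortest treatment that gives the full shift.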